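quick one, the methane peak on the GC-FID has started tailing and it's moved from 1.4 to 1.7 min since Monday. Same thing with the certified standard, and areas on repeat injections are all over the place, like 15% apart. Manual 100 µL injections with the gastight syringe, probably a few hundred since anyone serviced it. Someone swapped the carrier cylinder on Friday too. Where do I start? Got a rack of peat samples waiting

Start with a new septum. After a few hundred injections it's probably leaking, which would explain the later peak, tailing and scattered areas together. Cool the inlet and oven, turn off the flame and hydrogen, and depressurise the inlet before opening it. Check the liner for septum crumbs, replace it and its O-ring if needed, and don't overtighten the nut.

Next, check the cylinder swap. Confirm it's the right gas and that the delivery pressure is where it used to be, then go over the regulator and inlet fittings with an electronic leak detector. Purge for 15 minutes or so before reheating, and inject the standard five times. You want 1.4 min again, with areas within about 2 to 3%.

If it's still late, measure the carrier flow against the method. If only the tailing remains, reinstall the column at the inlet, trimming 10 cm if it's a capillary. If only the scatter remains, try another syringe, since needles plug and plunger tips wear. Blowing air through the needle into water quickly reveals a blockage.

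Recalibrate before running the peat samples, and recheck anything measured since Friday. If they're live incubations and the repair drags on, store headspace samples at overpressure in evacuated vials to save the time point. From here, change the septum every 50 to 100 injections.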